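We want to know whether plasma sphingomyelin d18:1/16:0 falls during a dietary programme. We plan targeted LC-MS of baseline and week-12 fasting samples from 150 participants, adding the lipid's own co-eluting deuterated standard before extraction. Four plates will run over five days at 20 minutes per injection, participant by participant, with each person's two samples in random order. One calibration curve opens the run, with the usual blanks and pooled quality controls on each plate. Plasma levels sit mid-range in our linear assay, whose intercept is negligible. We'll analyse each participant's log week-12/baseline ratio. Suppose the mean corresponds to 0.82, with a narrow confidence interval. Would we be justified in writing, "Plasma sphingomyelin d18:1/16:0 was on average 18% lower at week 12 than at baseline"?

Let's start with the lipid in the tube. The baseline samples will presumably spend twelve weeks longer in the freezer, but sphingomyelin with a saturated acyl chain is robust, and any extra degradation would lower baseline and hide a fall. Drying out would push the other way, though the baseline tubes would have to lose nearly a fifth of their volume, which isn't credible for capped, frozen plasma.

Next, some lipid will stay in the protein pellet or on the plastic, and the diet could change the other lipids enough to alter recovery or ion suppression. But your standard is essentially the same molecule, goes in before extraction and reaches the source at the same moment, so those effects divide out. Could something else be counted as your analyte? The obvious candidate is the heavy isotope peak of the sphingomyelin with one more double bond. That peak is only about a tenth of an already much less abundant species, so it couldn't supply this fall even if it co-eluted.

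Then there's that single calibration curve, which has to last five days. The response could certainly drift, and the standard might not correct all of it. However, each person's samples run about twenty minutes apart, and with a linear response and negligible intercept, the slope cancels in their ratio. Even a 20% drift per day amounts to roughly 0.3% between neighbours, and random order stops that from favouring either visit. Plate offsets shared by a pair cancel too, while carryover within a pair would tend to shrink the difference. Extra curves wouldn't buy you anything here.

That leaves the arithmetic and the wording. Back-transforming the mean log ratio gives a geometric mean ratio, and 0.82 is 18% lower on that scale. Your sentence describes a change between visits without claiming that the diet caused it, which matches the design.

So yes, run it as planned and write that sentence, giving the geometric mean ratio of 0.82 and its confidence interval alongside.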